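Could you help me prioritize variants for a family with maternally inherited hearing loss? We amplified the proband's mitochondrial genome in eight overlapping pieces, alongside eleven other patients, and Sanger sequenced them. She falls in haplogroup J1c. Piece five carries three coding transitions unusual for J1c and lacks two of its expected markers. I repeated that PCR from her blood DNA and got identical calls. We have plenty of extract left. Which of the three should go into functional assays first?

Before choosing, establish that all eight pieces are hers. Since mtDNA does not recombine, gains and losses confined to one amplicon suggest a sample exchange. Usually that amplicon is the stray, but yours reproduced. It could be her only contribution to the assembly, leaving most of her genome unscreened.

1. Check whether another haplogroup, especially one among the other patients, explains all five discrepancies.
2. Return to her original extract, because stored products would preserve a swap. Amplify and read all of piece five, including overlaps. Above all, amplify the other seven afresh and read sites that distinguish the candidate lineages.
3. Assign each new piece a haplogroup separately. If the seven stop reading as J1c, resequence her whole genome and rebuild the candidate list. If two lineages persist, investigate contamination or nuclear copies of mtDNA. If everything reproduces and fits one lineage, accept the variants as hers.
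4. Inspect expected markers and raw overlap reads, and check the other patients for a reciprocal exchange.

Then rank candidates against her confirmed haplogroup, where these three may prove to be ordinary markers.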